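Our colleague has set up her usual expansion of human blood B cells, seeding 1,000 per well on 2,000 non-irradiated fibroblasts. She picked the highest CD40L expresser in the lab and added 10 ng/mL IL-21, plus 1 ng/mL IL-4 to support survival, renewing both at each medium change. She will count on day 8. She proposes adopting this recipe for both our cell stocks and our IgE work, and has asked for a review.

Most people would start just as she did, with the strongest feeder and a little IL-4 for insurance. Unfortunately, that dose is enough to reduce viability and expansion when IL-21 is present, and high CD40L magnifies the penalty. Because all her wells contain IL-4, her counts cannot reveal it.

I recommend two recipes. For stocks, she should omit IL-4 and keep her IL-21 and current feeders. For IgE, she should move to roughly 4,000 low-expressing feeders per well, titrate IL-4 upward from 0.1 ng/mL at seeding, and renew only IL-21. More IL-4 will buy IgE at the expense of cells.

Before we adopt either, she should do the following.

1. Plate all eight combinations of 0 or 1 ng/mL IL-4, low or high expression, and 1,000 or 4,000 feeders. Replicate them in random positions for several donors.
2. Record absolute live B cells, percentage viability and IgE on day 8. If the IgE work will run to days 11–14, measure then too, as high expressers may have caught up in secretion.
3. Assign −1 and +1 to the levels and model each readout with main effects and interactions, retaining supported terms. With A for IL-4 and B for expression, the core is y = b0 + b1·A + b2·B + b12·A·B. The high expresser's effect is 2(b2 + b12) with IL-4 and 2(b2 − b12) without it, so negative b12 signals antagonism.
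4. Display every well, coloured by clone, in one panel per IL-4 level.
5. Tune the influential doses using a three-level Box–Behnken design that includes squared terms, and repeat the winner in new donors before promising cell numbers.

These checks matter because the pattern is not established across feeder lines or donors. She should also retest IL-4 if she ever adds B-cell receptor stimulation.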